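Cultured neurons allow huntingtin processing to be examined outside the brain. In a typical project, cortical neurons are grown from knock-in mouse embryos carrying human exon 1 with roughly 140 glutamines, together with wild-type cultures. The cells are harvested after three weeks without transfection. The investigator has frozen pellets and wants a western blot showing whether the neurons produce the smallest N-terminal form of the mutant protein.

At native expression, antibody choice can decide the answer. The polyglutamine antibody 1C2 may overlook exon 1-sized huntingtin despite its expanded repeat. Use mEM48, which recognizes the soluble fragment and aggregates, provided its epitope after the proline-rich region is present.

Sonicate pellets in RIPA containing protease inhibitors and separate whole lysate on a 4-20% Tris-glycine gel. Blot the entire gel, including the stack, onto nitrocellulose, because the fragment can be lost with PVDF. Titrate mEM48 from 1:50 against positive and wild-type material.

The expected position is around 50 kDa, although Tris-acetate gels can shift it toward 100 kDa. An exon 1 transgenic lysate of similar repeat length therefore provides the best marker. Require a blank wild-type lane at that position. Size does not reveal where the reading frame ends, since much longer alleles also yield this species.

These recommendations derive from brain tissue, and laboratories do not all agree. Before calling cultures negative, compare both antibodies and membranes, with young knock-in brain as a sensitivity control.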